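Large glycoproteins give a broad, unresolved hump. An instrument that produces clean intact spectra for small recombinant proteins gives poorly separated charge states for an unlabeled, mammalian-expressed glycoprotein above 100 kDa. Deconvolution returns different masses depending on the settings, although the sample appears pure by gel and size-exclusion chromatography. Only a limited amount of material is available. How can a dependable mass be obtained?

Remove the N-glycans first, because the hump almost certainly comes from overlapping glycoforms, which no deconvolution setting will reliably separate.

Treat 5 to 10 µg with PNGase F overnight at 37 °C, reducing and mildly denaturing it without SDS. Confirm a gel shift, desalt and rerun. This gives the polypeptide mass, plus 0.98 Da per occupied site. If it stays broad, suspect incomplete digestion or O-glycans, and add sialidase and O-glycosidase. Trust only a mass that holds across deconvolution settings.

For the average glycosylated mass, reserve some untreated sample for mass photometry, which needs only nanograms and is good to a few percent. Linear MALDI-TOF is a good alternative using about a microgram, while charge detection MS is best if you need the mass distribution.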